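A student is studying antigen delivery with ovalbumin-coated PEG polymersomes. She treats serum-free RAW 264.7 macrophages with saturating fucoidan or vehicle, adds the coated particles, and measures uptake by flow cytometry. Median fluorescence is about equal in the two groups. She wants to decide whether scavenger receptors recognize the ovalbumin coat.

**Does equal fluorescence exclude recognition?**

It does not. Fucoidan can itself enhance polymersome uptake under these conditions, offsetting blockade.

**What should she add?**

She should run bare particles with and without fucoidan, because the enhancement may vary between materials. For both bare and coated particles, she divides the background-subtracted fucoidan median by the vehicle equivalent within each replicate.

**How should she read those ratios?**

When bare uptake increases, a coated decrease supports recognition, no change may mean masked blockade, and a similar increase provides no evidence of recognition.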